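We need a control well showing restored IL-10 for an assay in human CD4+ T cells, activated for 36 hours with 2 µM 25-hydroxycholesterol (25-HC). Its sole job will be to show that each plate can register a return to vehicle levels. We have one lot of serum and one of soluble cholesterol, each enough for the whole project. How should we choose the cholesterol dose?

Variation in serum lipids would normally worry me, but a single lot takes care of that.

Reversing an inhibitor with a pathway's product can mean either replacing the product or cancelling the inhibition. The latter may well occur here, since cholesterol restores the SREBP-2 target transcripts that 25-HC represses in these cells. That misleads anyone inferring what the cells lacked. Your control only has to produce IL-10, and either route serves equally well.

Do a plain titration. Hold 25-HC at 2 µM, add a twofold cholesterol series, and include vehicle and 25-HC-only wells. Read IL-10 and viability at 36 hours in several donors, then take the lowest well-tolerated dose that reliably restores vehicle levels.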